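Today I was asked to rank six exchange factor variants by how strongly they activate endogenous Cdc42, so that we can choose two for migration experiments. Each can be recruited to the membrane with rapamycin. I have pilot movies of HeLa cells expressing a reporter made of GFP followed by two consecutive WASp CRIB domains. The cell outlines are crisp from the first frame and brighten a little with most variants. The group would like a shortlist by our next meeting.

The natural move is to sort the variants by their gain in edge brightness. But those crisp first frames make me doubt the scale I would be using. Directly repeated WASp CRIBs localize to the membrane at rest, probably compressing the response and making different activators look alike. A weaker promoter will not cure that, and subtracting the baseline cannot restore lost range.

So the reporter comes before the ranking. I will compare one CRIB on dimericTomato, two CRIBs separated by the fluorescent protein, and a plain single-domain fusion. The first two partly avoid prelocalization and relocate better than the third. Since the tandem problem rests on qualitative evidence from one construct, I will also image ours at rest beside these and free GFP.

Among designs without a strong rim, I will keep the one that responds best to ITSN1 recruitment, probably the dimer. Then I can refilm the variants at similar recruitment and low reporter expression, ranking them by background-corrected cytosolic loss at five minutes, 100 × (1 − after/before).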